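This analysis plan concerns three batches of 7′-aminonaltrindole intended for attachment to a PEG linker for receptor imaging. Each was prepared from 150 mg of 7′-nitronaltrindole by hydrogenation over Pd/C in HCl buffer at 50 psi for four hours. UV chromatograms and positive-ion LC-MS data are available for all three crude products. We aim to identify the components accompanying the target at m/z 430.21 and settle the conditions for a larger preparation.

We will first extract m/z 464.17 and 466.17, because HCl can supply chlorine despite the reducing conditions, probably to the phenol ring. A coeluting pair near 3:1, separate from the target, will indicate monochlorinated amine (+34 Da). Only then will we assess over-reduction (+2 Da), since that search alone would miss it. Evidence for chlorination is only qualitative, so we will estimate each batch's level by UV. Any chlorinated amine will be removed before coupling. The larger preparation will use the free base, with acetic acid instead of HCl.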